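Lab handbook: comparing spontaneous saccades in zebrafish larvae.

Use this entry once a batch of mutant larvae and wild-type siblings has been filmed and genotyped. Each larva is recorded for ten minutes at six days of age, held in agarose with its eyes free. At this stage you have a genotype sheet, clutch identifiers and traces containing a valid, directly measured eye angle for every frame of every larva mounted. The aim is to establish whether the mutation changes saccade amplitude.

1. Note the completeness of the traces in your report. Where one genotype is tracked less well, gaps can clip its saccades and mimic a phenotype. Percent invalid frames then belongs in the model as a continuous covariate, even if the loss is small and caused by the mutation. These traces have no gaps, so the usual comparison applies without that term.
2. Detect saccades with identical filtering and velocity thresholds throughout the batch, because different settings can change measured amplitude.
3. Average amplitude within each larva. Movements from one animal are not independent replicates, and pooling them would overstate precision.
4. Plot larval means by genotype and clutch, so that unusual animals and family differences are visible.
5. Fit `mean_amplitude ~ genotype + clutch`, omitting clutch if there is only one. This compares mutants with their own siblings. Age needs no term because it is constant.
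6. Check the residuals, then report the genotype difference in degrees with its 95% confidence interval and the number of larvae, so that readers can judge both size and certainty.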